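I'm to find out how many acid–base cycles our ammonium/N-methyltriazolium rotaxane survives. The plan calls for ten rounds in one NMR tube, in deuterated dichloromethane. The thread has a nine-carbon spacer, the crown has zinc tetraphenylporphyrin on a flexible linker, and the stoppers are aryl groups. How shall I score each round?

My instinct is to count an upfield N–CH₃ as "switched", but I learned that on molecules with different shielding groups. Rules remember the composition of their source. Microscopists who apply other dyes' steep power dependence to the stain DAPI can overestimate its fading, though why it differs is unknown.

My source is porphyrin-free shuttles. Following them, I'd confuse the two states and read incomplete switching as incomplete resetting.

With this pendant, base is known to send the methyl roughly 0.6 ppm downfield. Probably the dication is folded, porphyrin against vacant triazolium, and shuttling takes that shielding away. So I'll assign the states in round one by the triazolium C–H (about +1.5 ppm) and the methylenes flanking the ammonium (about −1.2), then integrate both forms after every addition.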